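A bond can be good enough for making a sample and still too weak for using it. Take an enzyme held on mineral grains by a peptide. It survives routine washing, but even after light crosslinking, a releasing solution can carry it off. You might declare the enzyme dead, until you find its activity in the liquid. You needed to know where it went.

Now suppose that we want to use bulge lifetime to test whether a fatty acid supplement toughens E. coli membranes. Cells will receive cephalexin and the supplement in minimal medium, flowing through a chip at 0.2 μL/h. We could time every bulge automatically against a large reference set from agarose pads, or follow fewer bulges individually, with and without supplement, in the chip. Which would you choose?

Once again, liquid is passing something precariously attached, and if it lets go, our number changes its meaning. For enzyme, think bulge, and for grain, think cell. The resemblance is only in the pattern, since this separation is mechanical. And while a departing enzyme lowers the reading, a departing bulge can raise it, because it stops growing and escapes the tension that would burst it. We could announce a tougher membrane when the supplement had done nothing.

So follow them in the chip. Even gentle perfusion lengthens lifetimes, probably in part through detachment, and we can't crosslink our way out without changing the membrane. Give the control the same flow, drug and medium switch. Take a frame every two seconds, and count detachment as an outcome of its own. Then show me the detached fraction in each condition, and the lifetimes with and without those bulges.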